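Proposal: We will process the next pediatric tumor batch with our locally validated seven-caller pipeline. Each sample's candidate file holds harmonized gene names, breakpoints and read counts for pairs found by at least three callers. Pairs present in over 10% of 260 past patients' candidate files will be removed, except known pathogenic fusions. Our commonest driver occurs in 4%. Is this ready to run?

Review: A frequency table fed by several programs invites the question of whether one could inflate it alone. Where every report counts, a single program's repeated mistakes can make a real fusion resemble a widespread artifact and get it discarded.

For that to happen, solitary calls must reach the table. Here it is built from candidate files, which a pair enters only with three supporters in one sample. Agreement therefore already precedes frequency, for past and new patients alike, and the cutoff sits comfortably above the commonest driver. The batch can run as written.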